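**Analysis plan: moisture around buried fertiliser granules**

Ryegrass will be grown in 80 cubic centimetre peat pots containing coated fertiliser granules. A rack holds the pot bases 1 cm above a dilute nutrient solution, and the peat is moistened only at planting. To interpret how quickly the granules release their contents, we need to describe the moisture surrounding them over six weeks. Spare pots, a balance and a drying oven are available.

We will estimate moisture by root connection. Treating all unwatered pots as dry could put us wrong by 40 percentage points or more, because wet roots cling together and form capillary channels. Rise is roughly h = 15/r, in millimetres, so a wettable channel of radius 0.5 mm lifts water 30 mm, well beyond our gap. Even three bundled roots can keep peat above 70% water.

After recording gap and pot height, we will inspect roots without lifting them, since lifting creates bundles. Pots will be classed as unconnected, connected by separate roots, or connected by an unbroken wet bundle.

We will sample each class shortly after planting and after establishment. Percent water will equal 100 × grams lost on oven drying / 80. The report will give each class's share and moisture on both dates, since granules may experience dry peat first and nearly saturated peat later.

The expected moisture rests on limited observations in another crop. We will check the mechanism by parting several bundles and seeing whether those pots dry relative to undisturbed neighbours.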